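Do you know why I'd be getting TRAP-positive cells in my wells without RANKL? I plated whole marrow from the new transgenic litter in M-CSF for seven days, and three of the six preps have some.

Most likely, stromal cells and osteoblasts carried over in the whole marrow are supplying their own RANKL. Seven days gives them time to expand, and carryover varies between preps. Look at where the positive cells sit and count their nuclei.

- If they cluster around fibroblast-like patches, suspect stroma. Plate marrow overnight on tissue culture plastic, then replate only the nonadherent cells in about 30 ng/mL M-CSF.
- If they are scattered, pale and mononuclear, they are probably macrophages, which can express TRAP in longer cultures. Shorten the staining and count only cells with three or more nuclei.
- If they are multinucleated and appear without stroma, the transgene could be involved. Check whether the three positive preps match the genotypes, since half a litter is what you would expect from a hemizygous by wild-type cross.

Next time, run whole marrow and stroma-depleted cells from transgenic and wild-type littermates, with and without about 100 ng/mL osteoprotegerin. Include RANKL wells with and without it to confirm the block works, and feed those last to avoid carryover.

If osteoprotegerin removes the multinucleated cells, RANKL in the culture explains them. If they persist only in transgenic preps, test for resorption on bone slices before calling it RANKL-independent osteoclast formation.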